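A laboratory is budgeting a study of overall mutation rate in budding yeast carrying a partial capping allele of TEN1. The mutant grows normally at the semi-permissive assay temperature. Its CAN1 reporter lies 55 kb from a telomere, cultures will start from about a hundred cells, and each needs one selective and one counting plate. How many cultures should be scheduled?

Pre-existing mutants are the customary concern, but such small inocula will almost never contain one. The weaker point is letting a whole-culture property vouch for every cell, and hence for a single reporter site. An unaffected majority drowns out a strongly affected minority. In worms, for instance, stimulated neurons can lose tagged peptide without the scavenger cells that collect it brightening, probably in part because other neurons secrete constantly.

Here, healthy divisions could mask occasional deep resection. Spending the budget on replicates at 55 kb might then give a precise overestimate of the overall rate.

Resection can travel far in a strain that grows normally. With one Cdc13 allele, some cells expose hypermutable single-stranded DNA beyond 70 kb, and mutation is about fourfold higher at 50 kb but unchanged by about 90 kb. Whether this TEN1 allele does likewise needs testing, so budget for positions as well as replicates. Reporters near 30, 55, 70 and 120 kb, in two genotypes with twelve cultures each, require 96 cultures. Reserve more for differences of twofold or less, and analyse each position separately.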